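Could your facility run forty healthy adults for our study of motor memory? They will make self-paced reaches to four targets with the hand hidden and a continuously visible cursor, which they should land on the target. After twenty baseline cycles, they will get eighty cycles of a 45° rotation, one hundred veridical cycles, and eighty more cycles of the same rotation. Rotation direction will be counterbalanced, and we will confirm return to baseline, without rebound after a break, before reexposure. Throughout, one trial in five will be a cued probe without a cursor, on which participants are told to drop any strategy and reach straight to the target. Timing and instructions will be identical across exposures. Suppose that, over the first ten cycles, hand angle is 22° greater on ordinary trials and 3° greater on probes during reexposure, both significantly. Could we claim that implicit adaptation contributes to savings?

The claim rests on the 3° probe difference, since the 22° on ordinary trials could come entirely from recalling a strategy. Leftover adaptation is an unlikely source, given one hundred washout cycles and a confirmed baseline without rebound. Counterbalancing handles directional biases, and matched timing gives adaptation a similar opportunity to decay before probes in both exposures.

Earlier re-aiming during reexposure could itself alter the probes. It removes target error that helps drive implicit learning. Also, because adaptation is expressed most strongly near the aimed direction, it moves the peak away from where the probes sample. Both effects would shrink the probe angle, so neither could manufacture an increase, although they could hide part of a real one.

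Re-aiming can also carry over into the probes. Participants may occasionally miss the cue or only partly abandon their aim, and repeated movements bias later reaches toward the practised direction. Identical instructions do not equalise these influences, because the surrounding reaches are 22° further around the second time. If only one seventh of that difference carried over, probes would rise by about 3° with no change in adaptation. Whether carryover outweighs the suppression cannot be determined from these means, and significance does not help, since forty participants can reveal a consistent bias as readily as real learning.

Carryover can, however, be estimated cheaply in the same people. After a final washout, a short block could have them aim about 22° off target without a cursor, with the usual probes interleaved. There would be no visual error to adapt to, so any probe shift would approximate what aiming and repetition produce alone. Placing the block last leaves the savings comparison untouched.

The study should run with that one addition. The supposed numbers establish savings and suggest that it is mostly strategic, but an implicit adaptation contribution remains uncertain. That claim would be justified, as a modest contribution, if the probe increase reliably exceeded the shift produced by aiming alone.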